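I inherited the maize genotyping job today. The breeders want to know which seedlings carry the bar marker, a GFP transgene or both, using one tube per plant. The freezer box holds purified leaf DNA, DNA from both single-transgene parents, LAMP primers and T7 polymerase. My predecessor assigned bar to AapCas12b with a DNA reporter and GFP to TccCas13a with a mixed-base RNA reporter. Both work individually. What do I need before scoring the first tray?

I could mistake bar-only plants for double carriers, since activated AapCas12b can also cleave mixed-base RNA. Blanks would never activate it. Experience varies between labs, so I'll first put abundant bar-only parental DNA into the full mix and compare its RNA channel with a blank.

If it stays flat, I'll keep the design. If it rises, GFP moves to HheCas13a with poly(U), which AapCas12b spares, once I've screened primers and guides and seen a usable one-pot signal. TccCas13a could then serve only as an internal control.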